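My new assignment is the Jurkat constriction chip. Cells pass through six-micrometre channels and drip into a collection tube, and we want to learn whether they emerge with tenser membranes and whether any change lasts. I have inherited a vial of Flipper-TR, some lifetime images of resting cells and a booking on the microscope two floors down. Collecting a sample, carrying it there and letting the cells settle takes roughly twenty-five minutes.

Twenty-five minutes could allow complete recovery, leaving me with resting values even if the chip has a strong effect. I need to stop the clock at the outlet. Although the probe responds reversibly, its lifetime differences can outlast paraformaldehyde fixation when the cells were labelled alive.

So I will label first, using 1 µM for 40 minutes at 37 °C, and let the outlet drip into fixative. Other aliquots will bypass the chip or rest ten minutes before fixation. Each gets 4% paraformaldehyde for 15 minutes at room temperature, followed by two rinses.

The evidence behind this is narrow, so I need to see it work in Jurkats. I will fix labelled cells the same way in normal and half-strength PBS, the latter while still swollen. Unless those read higher, I cannot interpret a flat chip result and must fix faster or find a way to image live.

Downstairs, I will image equators on poly-L-lysine glass at matched times after fixation, fit two exponentials and keep the component with most photons. An immediate rise that fades with rest would suggest transient tension. I will report only changes relative to fixed controls.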